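To discover what a gene does, mouse geneticists often disrupt it with an inserted cassette called a trap. Some traps cause striking defects yet spare a cell type that full deletion damages. A little working product probably remains, making a shared requirement look selective.

Biochemists use filters to remove an enzyme that interconverts sugars before testing which sugars another enzyme accepts. Too many can disappear, probably because traces of the first enzyme slip through. The mechanisms differ, but both procedures invite us to mistake very little for none.

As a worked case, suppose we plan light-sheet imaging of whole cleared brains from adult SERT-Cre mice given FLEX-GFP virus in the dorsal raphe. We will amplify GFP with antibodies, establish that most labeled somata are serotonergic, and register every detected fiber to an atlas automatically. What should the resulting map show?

An exhaustive search is here paired with a label presumed silent in the wrong cells, and the more thorough a search, the more residual activity it collects. The FLEX switch stands where the trap and filter stood. Any GFP escaping it in non-serotonergic neurons will be amplified and registered with the rest. We should expect a largely correct but overgenerous map, whose faintest targets are probably the least secure.

FLEX can express without Cre. In sectioned tissue, mainly with lox-stop-lox vectors, about 1–10% of labeled ascending axons can be non-serotonergic despite good soma counts; this preparation's share needs measuring. Treat the cleared brains as a survey, and section additional injected brains through every candidate field. Co-stain for GFP, serotonin transporter and serotonin, and retain only targets whose GFP axons carry either marker across successive confocal planes.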